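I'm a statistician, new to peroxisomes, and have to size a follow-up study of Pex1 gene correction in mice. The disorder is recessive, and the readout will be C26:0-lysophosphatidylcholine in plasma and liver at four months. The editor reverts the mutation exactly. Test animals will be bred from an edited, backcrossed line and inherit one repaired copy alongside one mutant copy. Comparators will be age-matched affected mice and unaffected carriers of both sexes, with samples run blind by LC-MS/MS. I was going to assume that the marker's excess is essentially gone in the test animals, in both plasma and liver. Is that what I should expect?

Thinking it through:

An exactly repaired allele is a wild-type allele, so the test animals should be genetically equivalent to carriers at Pex1. The question is whether anything could make them biochemically different.

The main candidate would be uncorrected cells that keep producing very long chain lipids and exporting them to neighbouring tissue and plasma. That matters when an editor is injected into an affected animal and reaches only some cells. These mice inherit the repair, however, so every cell has it from conception. Any mosaicism in the founder does not persist within its descendants, and there is no earlier period of disease during which lipid stores could build up.

The mother could supply lipids through the placenta or milk, but a dam with a working copy should have no excess to pass on, and four months is long after weaning. Unintended edits are diluted by backcrossing, and any that remain linked are unlikely to affect this particular pathway.

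The mutant copy might still make a protein that interferes with the normal one, since PEX1 works in a complex of several subunits. Recessive inheritance argues against a substantial effect, and any subtle one would be shared by the carrier comparators. Age and sex can influence lipid levels, but the comparison groups cover both, and blinding protects the measurement.

So yes, the excess can be expected, with high confidence, to be essentially gone in both plasma and liver. This means concentrations at the carrier level, which is above zero. Size the study with the test group's mean and variance set to those of carriers, and take the effect as the difference between affected mice and carriers at four months. If the aim is to claim normalization formally, power the carrier comparison against an equivalence margin, since that will probably determine the sample size.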